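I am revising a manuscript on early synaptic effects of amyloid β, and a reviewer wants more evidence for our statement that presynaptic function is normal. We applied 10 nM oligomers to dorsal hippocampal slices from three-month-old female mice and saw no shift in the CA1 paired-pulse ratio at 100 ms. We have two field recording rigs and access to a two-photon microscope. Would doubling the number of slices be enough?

Use the microscope to compare FM1-43 unloading after oligomers and vehicle, and withdraw the statement for now. Load the terminals, wash away surface dye and measure destaining under identical stimulation. Faster unloading supports greater release. Imaging with pHluorin would also work.

Your dose can boost release, whereas about 400 nM can suppress it. Your ratio might miss a boost because it depends on AMPA receptors. If oligomers desensitize them before the first pulse, less additional desensitization occurs between pulses, which lifts the ratio. More slices would not remove that bias. This mechanism has not been replicated, and labs get conflicting results when they block desensitization, so test it with these supporting recordings.

1. Give both groups 100 µM cyclothiazide with identical solvent and exposure times. Let responses settle for at least 10 minutes and watch for population spikes.

2. Run slices without cyclothiazide on the same schedule. The drug can affect release and inhibition, and you must distinguish its action from drift.

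3. Collect baseline pairs at several intervals, adding 25 and 50 ms, where differences show best. Apply oligomers or vehicle with cyclothiazide still present, and repeat after 30 minutes.

4. Compute PPR as mean second slope over mean first slope, and compare its change between groups. A drop with a stronger first response points to more release, and the converse points to less.

5. In fresh slices, add cyclothiazide after oligomers or vehicle. Calculate ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change cyclothiazide causes, and test that interaction directly. Masking predicts a positive value. If the vehicle ratio fails to rise, your data do not support masking.

Where imaging and recordings disagree, lean on imaging. If you cannot finish it before resubmission, tell the reviewer that your stable ratio does not rule out a change in release.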